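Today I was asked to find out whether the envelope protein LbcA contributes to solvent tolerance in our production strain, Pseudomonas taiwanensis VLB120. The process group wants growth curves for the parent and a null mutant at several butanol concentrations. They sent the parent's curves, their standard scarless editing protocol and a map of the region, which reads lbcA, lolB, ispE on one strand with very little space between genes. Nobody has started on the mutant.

I should make the null by replacing lbcA with a permanent aacC1 cassette that points toward lolB and brings its own promoter. The curves depend on getting a viable strain, and lolB and ispE (ipk) are essential. A scarless deletion would preserve the frame but could still remove an internal promoter or shorten the transcript's life. I might then recover nothing but the parent.

What decides it for me is that the same locus in P. aeruginosa tolerates this cassette in the forward orientation only, and resists in-frame deletion. That is slim evidence from another species, and downstream rescue is only a proposed explanation, so I will measure both neighbors' transcripts against the parent.

My construct must have no terminator behind aacC1 and must leave lolB's translation start signals whole. I will counterselect with gentamicin present and verify that the backbone and every intact lbcA copy are gone. I must also tell the process group not to remove the marker.

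Altered envelope genes could themselves change butanol tolerance. I will therefore run a third strain carrying lbcA alone in trans, and attribute to LbcA only the differences it reverses.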